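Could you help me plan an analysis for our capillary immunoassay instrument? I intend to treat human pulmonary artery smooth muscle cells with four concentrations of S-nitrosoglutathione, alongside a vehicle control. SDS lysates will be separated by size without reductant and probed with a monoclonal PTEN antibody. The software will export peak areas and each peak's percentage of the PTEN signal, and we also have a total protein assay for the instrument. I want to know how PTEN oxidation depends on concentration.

Each peak arises from protein that migrates together, is immobilized in the capillary and binds antibody. Its area therefore reflects both amount and detectability. The software's percentages measure oxidation only if both forms are detected equally.

On blots of rat aortic smooth muscle cells given S-nitrosocysteine, one rabbit monoclonal detects oxidized PTEN poorly, so the ratio reads low. Whether the epitope is masked or complexes smear or transfer poorly is unsettled. Your instrument, cells and oxidant need their own check.

1. Divide every lysate, including vehicle, into three aliquots. Give one no reductant, one 20 mM DTT and one 20 mM ascorbate. Shake for 30 minutes at 25°C.
2. Quench with non-reducing sample buffer containing 100 mM maleimide. This is a blot recipe, so confirm that your instrument tolerates it.
3. Run equal loads together, inspect the entire trace, and normalize to total protein. Never normalize to summed PTEN peaks, which shrink if protein goes undetected.
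4. Confirm that DTT brings each sample to the control level. Otherwise, look for protein loss, irreversible oxidation or incomplete reduction.
5. Examine the ascorbate aliquots. Recovery with DTT alone, as occurs in the rat cells, points to a disulfide rather than a stable S-nitrosothiol. Trust a negative result only after showing that your ascorbate treatment reduces a known S-nitrosothiol.
6. Make the deciding comparison at each concentration: summed PTEN peaks without reductant against the DTT signal.

Because thiols are unblocked at lysis, this cannot show that the bond formed in the cell. If you alkylate at lysis, remove the excess before reducing.

If the sums match throughout, keep the software's percentages. If they fall short and DTT restores the signal, report 1 − (treated reduced peak/vehicle reduced peak) from the no-reductant runs, calling it an index of oxidation rather than a calibrated fraction.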